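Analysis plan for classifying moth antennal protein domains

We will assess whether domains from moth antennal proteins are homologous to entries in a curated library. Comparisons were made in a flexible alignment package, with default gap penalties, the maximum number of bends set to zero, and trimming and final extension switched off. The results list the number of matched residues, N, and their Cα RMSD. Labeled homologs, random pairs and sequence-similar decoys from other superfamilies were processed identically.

We will calibrate the decision rule directly on the reported lengths and RMSDs, reserving whole superfamilies for testing. The score will be s = RMSD − mN, with low values indicating homology. The slope and threshold will maximize rejection of training negatives at 90% sensitivity.

An aligner's RMSD needs replacing when fragments have been moved independently, since that freedom makes unrelated domains fit well too. These runs allowed no bends. Each reported value therefore already comes from one rigid superposition of all matched atoms in their original conformation. Refitting would return the same number, so no rescoring is planned.

After fixing the rule, we will measure sensitivity and true negative rate in the reserved set. Random pairs and sequence-similar decoys will be reported separately, because random pairs alone would flatter performance. We will then apply the rule to the moth domains.

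Candidates with suspected hinge motion will receive manual review. Positive calls will be described as probable homologs, since these features are not known to distinguish common ancestry from a shared fold alone.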